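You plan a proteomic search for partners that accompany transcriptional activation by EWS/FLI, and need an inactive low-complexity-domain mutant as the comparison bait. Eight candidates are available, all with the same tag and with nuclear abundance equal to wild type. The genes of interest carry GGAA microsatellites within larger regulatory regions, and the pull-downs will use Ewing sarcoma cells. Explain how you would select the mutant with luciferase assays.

Model answer: A candidate might seem inactive through degradation or exclusion from the nucleus, but equal nuclear abundance excludes both.

The real difficulty is that a convenient assay would use one component, whereas the control must be inactive in the complete system. Interactions often weaken in reduced systems, because surrounding components normally add contacts or maintain a productive arrangement. Thus purified trimers of the scaffold gephyrin form no lasting complex with collybistin in buffer, although they do when brain lipids are supplied.

An isolated microsatellite would be the buffer-only mixture. It could select a "dead" bait that still activates genes in cells. Partners involved in activation might then appear in both pull-downs and be dismissed.

An EWS mutant can indeed look almost inactive on the isolated repeat while equalling wild type on the native promoter and partly rescuing endogenous targets. Neighbouring factors may be responsible, though this is unproven and its frequency unknown.

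I would therefore test all eight on both the isolated NR0B1 repeat and about 1.6 kb of its native promoter, including wild type, empty vector and an EWS-domain deletion. I would shortlist only those within the deletion's range on both. Finally, I would deplete endogenous EWS/FLI and accept a candidate only if RNA sequencing showed that it failed to rescue microsatellite targets.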